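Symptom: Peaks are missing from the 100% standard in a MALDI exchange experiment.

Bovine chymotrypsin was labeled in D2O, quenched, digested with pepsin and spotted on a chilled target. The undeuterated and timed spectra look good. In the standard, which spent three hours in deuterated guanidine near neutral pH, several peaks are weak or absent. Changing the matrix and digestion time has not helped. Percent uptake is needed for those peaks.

Possible cause: The enzyme cut itself while the standard was incubating. Even 6 M guanidine may not stop a protease at once, and molecules that unfold first may be attacked by the rest. No later adjustment restores them. Check whether the missing peptides contain chymotrypsin's targets: phenylalanine, tyrosine, tryptophan and, secondarily, leucine or methionine.

Remedy: Remake the standard as a pair.

1. Saturate one portion of folded enzyme with an active-site inhibitor such as PMSF, and verify inhibition by assay. Add solvent alone to another.
2. Only then add 6 M deuterated guanidine with reductant, at the labeling deuterium fraction. Leave both for about three hours at 25 °C and process normally.
3. Read vulnerable peaks from the inhibited portion. PMSF modifies the catalytic serine, so read that peptide from the untreated portion if it remains.

Confirmation: This behavior rests on qualitative evidence from a different protease, so let the pair decide. Peaks restored by inhibitor indicate self-cleavage. Peaks absent from both suggest incomplete inhibition, aggregation or altered pepsin digestion. Report their uptake uncorrected.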